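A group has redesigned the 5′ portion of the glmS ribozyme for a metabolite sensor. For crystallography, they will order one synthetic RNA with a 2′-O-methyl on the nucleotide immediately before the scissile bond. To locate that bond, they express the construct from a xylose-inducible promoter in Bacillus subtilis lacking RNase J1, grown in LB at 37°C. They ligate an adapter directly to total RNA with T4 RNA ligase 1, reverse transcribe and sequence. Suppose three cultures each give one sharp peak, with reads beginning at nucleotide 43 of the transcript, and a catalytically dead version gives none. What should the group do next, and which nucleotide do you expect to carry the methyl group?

The glmS ribozyme cleaves by attack of a 2′-hydroxyl on the adjacent phosphate, leaving a cyclic phosphate on the upstream fragment and a 5′-hydroxyl on the downstream one. A methyl on that attacking oxygen blocks the reaction, so an error of even one nucleotide would leave the crystallography RNA able to cleave.

The peak is reproducible and disappears in the dead mutant, which argues against random breakage, a transcription start or a cut unrelated to ribozyme activity. A reverse transcriptase stop is also unlikely, since it would not join the adapter to nucleotide 43. Metabolite supply is little concern, because growing cells make glucosamine-6-phosphate for their walls.

The ligation is harder to explain. T4 RNA ligase 1 needs a 5′-phosphate on the RNA receiving the adapter, and there was no kinase step. The immediate cleavage product should therefore be invisible in this library. The molecules beginning at 43 presumably acquired their phosphate through a later event that depends on cleavage.

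Phosphorylation of the original end inside the cell would preserve its position, but I have no grounds to assume that happens. Alternatively, a nuclease could trim or recut the product and leave a phosphate further downstream. Removing RNase J1 stabilises the product but leaves other nucleases present, and trimming that stops at folded RNA could give an equally sharp peak in every culture. The dead mutant cannot distinguish these routes, since both begin with self-cleavage.

The group should hold the order and map the end on purified transcript cleaved in vitro with glucosamine-6-phosphate and magnesium. They should treat it with T4 polynucleotide kinase and ATP before ligation, keeping an aliquot without kinase as the one control. The methyl belongs on the nucleotide immediately before the first base of the kinase-dependent reads. I expect that to lie upstream of 42, at the residue corresponding to the natural A preceding the conserved G. I am confident that the present data do not establish 42, but only moderately confident that the true position differs from it.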